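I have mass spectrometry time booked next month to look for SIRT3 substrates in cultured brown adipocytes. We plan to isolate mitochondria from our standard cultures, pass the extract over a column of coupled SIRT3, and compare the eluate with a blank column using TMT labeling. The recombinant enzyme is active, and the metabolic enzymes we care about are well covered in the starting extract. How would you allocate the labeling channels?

Give half of them to cultures exposed to nicotinamide while still alive. Begin with 10 mM for the last 24 hours, and assign the remaining channels to matched vehicle cultures. Each condition needs replicated inputs, SIRT3 eluates and blank eluates.

Your present design could miss the very proteins that SIRT3 handles most efficiently. They may reach the column already stripped of the acyl groups that help them bind, however abundant they look in the extract. Inhibitor supplied during mitochondrial isolation only protects whatever modification remains.

This approach has little direct testing behind it, so pilot the exposure first. Check cell health and the abundance of a likely substrate. Immunoprecipitate that protein from samples lysed with 10 mM nicotinamide plus 1 µM trichostatin A, and examine several acyl modifications.

Run the columns cold without added NAD⁺. For each protein, calculate (SIRT3 eluate − blank eluate) / input within each condition. Prioritize proteins whose value climbs with treatment. Because the drug acts across the sirtuin family, they remain candidates until purified SIRT3 is shown to deacylate them.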